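A biochemist would naturally assume that the fast gel band of the protein LC3B is its lipid-attached form. In purified reactions, however, a soluble intermediate can run there too, making attachment look more extensive than it is.

A pharmacologist might likewise assign an oligonucleotide drug's albumin-sized peak in plasma to albumin binding. That peak can survive albumin's absence, possibly because similarly sized proteins carry the drug. Both readings treat one location as one substance.

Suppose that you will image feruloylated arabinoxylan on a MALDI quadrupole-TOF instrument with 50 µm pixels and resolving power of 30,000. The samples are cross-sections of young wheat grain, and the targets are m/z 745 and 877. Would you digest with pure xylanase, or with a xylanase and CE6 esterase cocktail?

Compare what each location could contain.

| Location | Expected occupant | Other occupant |
|---|---|---|
| Fast band | Lipid-attached LC3B | Soluble intermediate |
| Column peak | Albumin | Possibly another carrier |
| Mass peak | Feruloylated oligomer | M+2 isotope of an acetylated oligomer |

Separating the last pair takes resolving power near 70,000, so this instrument will merge them and overstate ferulate.

Pick the cocktail. Young wheat is acetylated heavily enough to conceal the feruloylated peaks, and acetylxylan esterase clears that interference without fractionating the sample. Confirm that your enzyme preserves ferulate on a standard, then increase it until the 42 Da ladders disappear. Before mapping, check that the acetylated parents at 743 and 875 are gone and both targets remain.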